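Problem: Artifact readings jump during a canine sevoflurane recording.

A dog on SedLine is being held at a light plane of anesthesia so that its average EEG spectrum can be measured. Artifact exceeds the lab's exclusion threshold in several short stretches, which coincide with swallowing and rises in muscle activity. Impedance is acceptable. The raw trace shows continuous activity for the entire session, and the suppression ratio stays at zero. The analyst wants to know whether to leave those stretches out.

Exclude the stretches under your normal rule.

Discarding flagged data becomes risky when anesthesia is deep enough to flatten the EEG. SedLine can then label suppression as artifact in an unmoving dog, and removing it makes the animal seem lighter than it was. Heavy suppression can also draw few flags. Limited evidence puts average artifact at peak suppression above awake levels for sevoflurane and below them for isoflurane and propofol, for reasons unknown.

Here the trace is continuous throughout and the suppression ratio is zero, so there are no suppressed periods to lose. Swallowing and the accompanying muscle activity account for the flags, and the impedance gives no reason to replace electrodes. Keeping these epochs would only contaminate the spectrum.

Remove the epochs above your threshold, calculate the spectrum from the remainder, and note how much recording time was excluded. Summarize this dog before combining it with others. If the session is still running, tell the anesthetist about the swallowing, since the dog may be lighter than intended.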